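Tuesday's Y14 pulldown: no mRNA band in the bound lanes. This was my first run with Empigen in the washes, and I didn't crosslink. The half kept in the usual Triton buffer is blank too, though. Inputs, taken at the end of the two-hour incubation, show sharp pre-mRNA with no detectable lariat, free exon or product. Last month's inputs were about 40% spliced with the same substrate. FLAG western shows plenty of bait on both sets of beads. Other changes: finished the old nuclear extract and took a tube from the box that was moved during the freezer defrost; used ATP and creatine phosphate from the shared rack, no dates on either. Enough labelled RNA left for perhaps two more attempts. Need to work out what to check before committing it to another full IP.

The splicing reaction failed before the IP. With no product in the inputs, Y14 had no spliced mRNA to bring down, so this says nothing about Empigen. Sharp pre-mRNA argues against RNase, and bait capture worked.

My first suspect is the extract, which may have thawed during the defrost, followed by the undated ATP and creatine phosphate. To separate them, I'll test the suspect extract and a known active aliquot, borrowed if necessary, each with shared and fresh energy reagents. Four 10 µl reactions at 30°C for two hours, with 0.5 mM ATP, 20 mM creatine phosphate and my usual magnesium, can go straight to extraction and a denaturing gel. A few thousand cpm each and an overnight exposure should barely dent the RNA stock.

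If failure follows the extract, I'll replace it and distrust that box. If it follows the shared reagents, I'll keep my own single-use aliquots. If all four fail, I'll remake the magnesium and buffer, then try freshly transcribed, capped substrate. If all work, Tuesday was probably a setup error.

I'll only repeat the IP once splicing is back near 40%, using that same extract batch and keeping the Triton versus Empigen split. There's no need to add crosslinking, because MAGOH and Y14 lock eIF4A3 onto the RNA in a complex that withstands 1% Empigen, so Y14 should recover spliced mRNA in both halves. The repeat should be soon, as the label is decaying, and I'll save the unbound fractions to check for any loss in Empigen.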